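Skin preparation is supposed to give clean, comparable injection sites. I have been reading that in horses, shaving and scrubbing can instead leave microscopic ulcers under a normal-looking surface. With control sites already damaged, an irritating formulation may seem to add nothing.

My other reading concerns yeast. D-serine serves as a dummy for L-serine because it cannot meet the same nutritional need, yet high doses also extend lifespan, and nobody knows why. In both cases the comparison loses whatever effect the control shares with the treatment.

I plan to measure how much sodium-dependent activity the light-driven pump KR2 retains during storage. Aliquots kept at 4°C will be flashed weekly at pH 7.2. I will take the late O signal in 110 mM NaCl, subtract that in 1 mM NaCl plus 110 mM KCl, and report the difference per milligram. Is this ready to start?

My blank is itself a substantial treatment, so whatever it stimulates gets deducted. Potassium resembles D-serine in being a near relative supplied generously, and resembles shaving in being too routine to question. If it generates O, my sodium-dependent amplitudes will all be low, even if the trend over time survives.

KR2 can in fact pump potassium weakly, and this probably accounts for a small O signal beyond the barely detectable one from 1 mM sodium. Other groups' findings are inconsistent, so I will check before starting. I will compare my blank with 1 mM sodium plus non-transported N-methyl-D-glucamine, at identical pH and ionic strength. If KCl reads higher, I will confirm by titrating potassium and use the potassium-free blank throughout. O can also change with no change in transport, so I will not interpret a fading signal as a switch to protons without measuring currents.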